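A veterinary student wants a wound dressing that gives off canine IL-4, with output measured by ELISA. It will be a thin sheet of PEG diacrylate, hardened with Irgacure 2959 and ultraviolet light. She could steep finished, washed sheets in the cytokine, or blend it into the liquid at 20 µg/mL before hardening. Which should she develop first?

**Which is the better starting point?** Steeping is. Dilute IL-4 photocured into 4 kDa PEG diacrylate gives under 2% detectable release into PBS, and her dressing risks the same.

**Could good release of concentrated lysozyme justify blending?** No, it doesn't predict cytokine recovery. She must pilot canine IL-4 at its working concentration.

**How should she confirm her choice?** She should compare both sheets in identical medium, test solutions with light and initiator separately, together and absent, and check handling with a dilute spike. She should blend only if that releases enough active IL-4.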